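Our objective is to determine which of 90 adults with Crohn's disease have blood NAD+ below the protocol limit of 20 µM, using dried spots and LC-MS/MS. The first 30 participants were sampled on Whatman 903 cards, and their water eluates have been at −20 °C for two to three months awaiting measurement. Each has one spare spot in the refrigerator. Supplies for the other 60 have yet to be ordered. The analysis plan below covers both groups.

The existing eluates will not be used to exclude deficiency. It would be natural to regard a stored value above 20 µM as safe, since NAD+ decays on paper. Once eluted into water, however, it can increase by about half to nearly threefold despite freezing, probably because enzymes survive drying. That gain can outweigh earlier losses. For illustration, a true 16 µM with 70% combined retention and recovery would read about 22 µM after doubling.

We will proceed in five steps.

1. New participants will be sampled on guanidinium-coated DMPK-B cards to inactivate enzymes at collection. Cards will be refrigerated and processed promptly, because a month at 4 °C still costs around 20%.
2. Spots will be eluted in water containing labelled internal standard. Unless analysed immediately, every 100 µL will be mixed with 200 µL of acetonitrile before freezing. Staff will treat a red eluate as a warning that active enzymes may be present. These first two steps provide the main protection.
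3. Card stability and extract stability will be established separately for our actual holding periods. We will express each as 100 × stored concentration / initial concentration and reject conditions giving less than 85% or more than 115%. Several donors will contribute, including some with low NAD+, since little is known about the effect in deficiency.
4. Results from the full workflow will be checked against paired blood extracted without delay, concentrating on values near 20 µM.
5. For the first 30 participants, spare spots will be extracted only if their card type and storage history pass validation. Otherwise, we will request new blood.

We will apply no correction factor, because the increase differs too much between samples. Recalibrating or adding reagents to old eluates cannot restore their original contents. Storage at −80 °C is unproven as a safeguard and would need its own validation.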